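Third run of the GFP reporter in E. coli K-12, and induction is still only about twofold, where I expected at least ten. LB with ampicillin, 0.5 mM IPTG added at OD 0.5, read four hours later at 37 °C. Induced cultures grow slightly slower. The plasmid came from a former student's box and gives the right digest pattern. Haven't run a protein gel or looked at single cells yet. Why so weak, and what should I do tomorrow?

My best bet is high uninduced signal, from either background or promoter leak. In order, I would consider:

1. LB and cell autofluorescence are compressing the ratio. Wash into PBS and subtract the fluorescence per OD of cells without GFP.
2. The promoter is leaking because a multicopy plasmid outnumbers LacI. Use a lacIq strain and add 0.2% glucose to the starter.
3. The plasmid isn't what you think. A digest misses point mutations, and a T7 promoter needs a DE3 host.
4. GFP is folding poorly at 37 °C, as older variants do. Induce at 30 °C or below.

Tonight, start three colonies and a control without GFP. Tomorrow, compare no IPTG with 0.5 mM from a fresh stock, at 30 and 37 °C in well-aerated flasks. After four hours, wash, allow an hour in PBS for maturation, and read, checking that the detector isn't saturated. Send the plasmid for whole-plasmid sequencing too.

If subtraction restores the ratio, you're done. Bright uninduced cells mean leak, while improvement at 30 °C suggests folding. If everything is dim, run soluble and insoluble fractions on a gel to separate aggregation from poor expression. Check under the microscope as well, since a mix of bright and dark cells suggests plasmid loss. In that case, retransform and use 100 µg/mL carbenicillin.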